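A borrowed calibration makes new cases resemble the ones it came from. I have just read two examples.

Nuclei in the worm gonad supposedly advance one row per hour. That average includes fast early stages, so applying it to the slower nuclei of late pachytene underestimates their travel time.

The RNA modification m1A is estimated from a copying enzyme's stops and errors. Some sites are copied correctly more often, possibly because of folding, so a scale taken from an easily detected site understates their methylation.

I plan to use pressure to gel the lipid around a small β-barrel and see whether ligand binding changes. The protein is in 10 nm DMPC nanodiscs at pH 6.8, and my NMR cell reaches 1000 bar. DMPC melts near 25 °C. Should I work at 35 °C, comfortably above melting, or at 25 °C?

My melting point also comes from a different class of sample, and will make mine seem too much like it. Pure lipid is my early gonad or easily detected site. The direction of error has to be known separately: this protein delays gelation, probably by keeping two neighbouring lipid shells disordered. At 35 °C I would mostly compare fluid with fluid.

One barrel adds 600–650 bar, like 10 °C of warming, putting that midpoint near 1250 bar. I'll choose 25 °C, where loaded discs start fluid and gel around 600 bar, and first locate the inflection in acyl-chain proton intensity using 100 bar steps.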